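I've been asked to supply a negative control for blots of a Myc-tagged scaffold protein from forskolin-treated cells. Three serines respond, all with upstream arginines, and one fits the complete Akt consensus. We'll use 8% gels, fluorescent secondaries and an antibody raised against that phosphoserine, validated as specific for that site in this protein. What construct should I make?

Picking one residue out of three because it fits a template gives me pause. Rules drawn from conspicuous cases overlook the others, as counting only visible organoids overlooks progenitors that make tiny clones. With a general Akt-substrate antibody, PKA-type sites missing the −5 arginine can sustain the band after the perfect match is mutated, and several substitutions may be needed.

That requires a reagent that can see the excluded sites, though. Ours is validated to see just one, so phosphorylation of the other two cannot supply a band.

The ordinary control is right. I'll change the antibody's target serine to alanine and run the mutant beside wild type, with and without forskolin, probing for Myc as usual. That single substitution should abolish the phospho-signal.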